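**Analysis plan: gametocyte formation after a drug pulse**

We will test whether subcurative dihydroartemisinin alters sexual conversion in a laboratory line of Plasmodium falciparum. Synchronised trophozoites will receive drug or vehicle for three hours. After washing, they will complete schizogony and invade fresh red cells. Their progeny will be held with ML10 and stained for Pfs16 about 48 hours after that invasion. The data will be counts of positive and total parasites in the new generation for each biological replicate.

These counts arise when exposed parasites divide, their merozoites invade new cells, and the offspring that enter sexual development begin making Pfs16. ML10 keeps the asexual offspring from bursting, so both kinds are present to be counted.

Pfs16 can mislead when rings receive dihydroartemisinin and are stained within that very cycle, because positivity may then climb without additional gametocytes developing. Here, reinvasion separates treatment from scoring. In the cycle after exposure, the available evidence indicates that Pfs16 tracks reporter and Giemsa readouts. We will therefore use the stain as our measure of conversion in the ordinary way.

For each culture, percentage conversion will be 100 × Pfs16-positive progeny / all progeny counted. Slides will be coded, and one positivity threshold, set from antibody controls, will apply to both arms. We will calculate the treated-to-vehicle ratio within each biological replicate and summarise those ratios with a confidence interval. Survival will be reported alongside them to show that most parasites tolerated the dose. A consistent rise will be interpreted as increased next-cycle conversion.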